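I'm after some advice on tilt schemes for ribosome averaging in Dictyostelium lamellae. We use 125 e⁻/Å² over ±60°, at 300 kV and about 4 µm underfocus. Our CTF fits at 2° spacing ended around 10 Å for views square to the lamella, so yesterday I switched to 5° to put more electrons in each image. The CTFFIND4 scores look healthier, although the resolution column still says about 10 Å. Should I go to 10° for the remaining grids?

A rising score beside an unmoved resolution is the telling detail. Untilted lamella images usually behave this way from roughly 1 to 9 e⁻/Å². How far they fit depends more on thickness, probably because defocus varies through the slab and smears the fine rings. Put your effort into milling the remaining grids thinner.

First measure local thickness in your existing tomograms. Plot the fitted resolution of those square-on views against it, keeping scores separate, and judge the two doses only where thickness matches. Use the thickness that delivers your required resolution as the polishing target. About 180 nm is a sensible initial upper limit, though no sharp cutoff is known. Since the relationship is only a correlation, check that the next batch really is thinner and fits further.

For acquisition, use 3°, which divides your budget into 41 images of about 3 e⁻/Å². Steps of 5–10° make ribosome template matching worse, and going to 10° could cost a few ångströms in the final average.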